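**Handout: Choosing a zero**

Subtracting a control assumes that it contributes only background. If it generates the signal of interest, a real effect shrinks or even changes sign.

Geochemists estimate new weathering products by extracting weathered rock and deducting the yield from fresh crushed rock. The fresh material can yield more, probably because crushing creates reactive surfaces that leaching later removes. New products are then undercounted.

Microbiologists test light-activated coatings by counting the bacteria left in liquid. Uncoated rough plastic can remove many cells, probably by adhesion, which the coated surface scarcely does in darkness. Deducting that loss undercounts killing. Each reference has an overlooked activity.

**Exercise**

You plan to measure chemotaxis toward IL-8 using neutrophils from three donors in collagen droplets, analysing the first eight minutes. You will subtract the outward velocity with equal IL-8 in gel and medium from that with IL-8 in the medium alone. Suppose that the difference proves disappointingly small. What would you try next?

**Solution**

A small difference can mean either a weak test or an active reference, and this design has no untreated sample to distinguish them. The equal-IL-8 droplet corresponds to the fresh rock and the bare plastic, although the chemistry differs. Its cells can drift outward, possibly because collagen adsorbs attractant and leaves a slight gradient. Subtracting that drift can remove real chemotaxis, and more donors would only make the underestimate more precise.

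Before changing the dose, repeat with two additions for every donor: droplets without IL-8, and droplets with it only in the gel. Confirm that the first have near-zero outward velocity, and use them as the zero for direction. The second should show inward movement if cells follow IL-8. Retain the equal-IL-8 condition for comparing speed with unstimulated cells, and report its drift as a separate result.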